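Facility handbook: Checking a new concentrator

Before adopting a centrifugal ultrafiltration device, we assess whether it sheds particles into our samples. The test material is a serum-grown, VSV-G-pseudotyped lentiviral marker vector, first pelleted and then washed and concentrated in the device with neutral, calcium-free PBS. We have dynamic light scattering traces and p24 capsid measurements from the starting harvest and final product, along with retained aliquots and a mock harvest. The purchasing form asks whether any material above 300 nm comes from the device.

1. Predict the trace from the solution before blaming the device. With little serum protein per virion, this vector can cluster at 400-500 nm by itself. Purification can therefore strengthen a large peak without introducing any foreign material.

2. Take the mock through the same process, and measure it beside the product, diluent and a device rinse. Fix attenuation and measurement position, and compare correlation curves too. Shed material should also turn up without vector. Prefilter only the buffer, or you will remove the evidence.

3. Record R = intensity of the aggregate peak / intensity of the free-virus peak. This gives a way to follow dispersal, but scattering favors large objects too strongly for it to be a number ratio.

4. Give priority to adding serum back. Test a range up to 10% at several product dilutions, count any serum carried over, and keep the pH below 7.4. Vector clusters should disperse as serum per virion increases, leaving signal at roughly 60-100 nm. Membrane fragments should not. A single concentrated aliquot can mislead because it may still have too little serum.

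5. Challenge separate portions with a 0.2 µm filter, since added serum reduces R through its own scattering. Dispersed vector retains its signal. Clustered vector loses the large peak and can leave around half its p24 behind.

6. Attempt removal with anti-VSV-G antibody and magnetic beads. Depletion beyond that with beads alone links the peak to vector.

7. Investigate any single 200 nm peak separately. Serum and calcium above about pH 7.4 can create it, even without virus. Include virus-free medium and see whether EDTA prevents its formation.

8. Compare devices at matched serum, pH, calcium and standing time, because these affect apparent p24 recovery. The reference sizes come from one laboratory's clarified or ultracentrifuged vector, so base the purchasing decision on the controls.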